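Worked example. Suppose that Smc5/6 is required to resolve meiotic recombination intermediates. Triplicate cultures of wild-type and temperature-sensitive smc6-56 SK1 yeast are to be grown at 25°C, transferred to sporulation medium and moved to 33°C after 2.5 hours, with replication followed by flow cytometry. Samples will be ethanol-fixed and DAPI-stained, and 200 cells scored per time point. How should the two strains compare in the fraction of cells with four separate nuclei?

Meiotic recombination links chromosomes through DNA joint molecules, which must be resolved before the chromosomes can separate. Growth at 25°C lets the mutant enter meiosis with functional Smc5/6. The shift at 2.5 hours then inactivates the complex around the time replication is under way or finishing, and before most joint molecules are resolved. Flow cytometry will show whether both strains replicate comparably.

Could the heat itself cause the segregation failure? Yeast meiosis is temperature-sensitive, and 33°C is near the upper end of its useful range. To obscure the result, though, the heat would have to prevent most wild-type cells from dividing too. SK1 generally completes both divisions at this temperature, and the two strains receive the same shift. Any modest delay or loss of efficiency from heat is therefore already included in the wild-type baseline and cannot by itself explain a large difference between them.

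Wild-type cells should resolve their joint molecules and progress from one nucleus to two and then four. Mutant cells should attempt division with their chromosomes still linked, leaving a single mass, stretched DNA or incompletely separated lobes. Scoring 200 cells per time point in triplicate is ample to detect such a difference.

At late time points, most wild-type cells should have four separate nuclei, whereas only a small fraction of smc6-56 cells should.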